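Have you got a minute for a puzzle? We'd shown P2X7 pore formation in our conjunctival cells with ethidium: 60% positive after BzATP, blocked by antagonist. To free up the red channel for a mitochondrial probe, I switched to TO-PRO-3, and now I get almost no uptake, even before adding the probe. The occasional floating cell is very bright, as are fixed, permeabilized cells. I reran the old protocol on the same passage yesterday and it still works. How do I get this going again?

Your cells may admit ethidium without forming the canonical large pore, which should also pass the larger TO-PRO-3. The bright dead cells show that the dye and optics work, and yesterday's run shows that the receptor does.

Compare both dyes' uptake and onset beside known pore-forming cells, with and without antagonist, in low-calcium, magnesium-free buffer. Try longer or stronger stimulation, since doubly charged TO-PRO-3 may just enter slowly. If only the control admits it, report ethidium permeability without detectable large-pore formation. If neither does, troubleshoot the assay.

To track that permeability, go back to ethidium. MitoTracker Deep Red, at about 50 nM for 20 minutes, pairs well with it for morphology. Check bleed-through with singly stained wells.

If you need red for TMRM or MitoSOX, try 1 to 2 µM YO-PRO-1 in green, but validate it beside ethidium, as it may be excluded too. P2X7 activation can depolarize mitochondria, so a fading TMRM signal may be real.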